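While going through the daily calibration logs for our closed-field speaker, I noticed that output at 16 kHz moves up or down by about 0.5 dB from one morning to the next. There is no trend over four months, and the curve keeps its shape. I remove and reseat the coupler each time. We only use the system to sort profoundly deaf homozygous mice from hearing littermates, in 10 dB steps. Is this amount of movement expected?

Yes, that is expected, and your system sounds stable. Half a decibel at 16 kHz is good repeatability for a coupler that is removed and reseated daily. The wavelength there is only about 21 mm, so small differences in insertion depth or seal slightly change the pressure at the microphone. Room temperature can contribute a little too.

Four months without a trend, together with an unchanged curve shape, argues against a deteriorating speaker or microphone. The variation is also only a twentieth of your step size, while profoundly deaf mice differ from hearing littermates by tens of decibels. It won't affect your sorting, so carry on with the same routine, without correcting for each morning's fluctuation.

If you'd like an action limit for the log, about 2 dB from your running average is reasonable. Should a reading exceed that, reseat the coupler and measure again, then look for debris in the tip or loose tubing if it persists. On testing days, running a known hearing mouse first is a handy check of the whole setup, since a blocked tip or disconnected electrode can make any animal look deaf.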